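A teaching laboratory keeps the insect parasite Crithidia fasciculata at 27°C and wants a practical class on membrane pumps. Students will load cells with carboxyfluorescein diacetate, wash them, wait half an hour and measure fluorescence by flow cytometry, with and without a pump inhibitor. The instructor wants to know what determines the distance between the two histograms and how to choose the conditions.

Suppose cells start with fluorescence F₀ and pump dye out with rate constant k. Ignoring leakage and background, F = F₀ exp(−kt). An inhibitor blocking a fraction b of pumping gives F = F₀ exp(−(1 − b)kt). With equal loading, treated divided by control is therefore exp(bkt).

When kt is small, even complete inhibition gives a ratio near one. Doubling k squares the ratio, and nothing guarantees that the growth temperature makes k large enough. Trypanosoma cruzi epimastigotes grow at 27°C, yet inhibitors can shift several times more cells at 37°C, probably for this reason.

Whether Crithidia benefits, or tolerates the heat, needs a pilot:

1. Run parallel 37°C and 27°C arms, each with vehicle controls.
2. Titrate around the T. cruzi doses of 7.5 mM probenecid or 600 µM indomethacin, since small b also hides transport.
3. Load with 5 µM dye for 30 minutes, wash, and allow 30 minutes of efflux, with inhibitor throughout.
4. Chill, read and divide treated by control median fluorescence.

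Adopt 37°C if separation improves, cells remain viable, and aliquots iced after loading show comparable F₀.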